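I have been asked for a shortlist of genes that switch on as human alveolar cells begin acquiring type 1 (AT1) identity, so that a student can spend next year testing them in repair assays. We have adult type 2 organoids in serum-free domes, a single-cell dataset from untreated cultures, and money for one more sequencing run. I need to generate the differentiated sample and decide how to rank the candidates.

Single-cell counts come from whatever survives digestion, and they record stress as well as identity. If I used the familiar recipe, with LATS inhibited and Wnt activators and growth factors removed, I could get tight, vacuolated organoids that I cannot separate without harm. My shortlist might then be full of injury genes.

AGER induction does not depend on that removal. After ten days of expansion, I will therefore keep every supplement and add TRULI for another seven, trying 10 µM first. I will harvest with warm TrypLE, pipetting and checking at four-minute intervals. Even these cultures may take thirty minutes.

The case for better health rests on appearance, growth and handling, so I will first use spare domes to see which dose and digestion time release the most live AGER-positive singlets. Staining intact organoids should show whether I am losing that population.

For ranking, I will compare AT1-like cells with the type 2 cells remaining in the same digest. Most will be transitional, which suits this question, but I cannot label the hits as mature AT1 genes.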